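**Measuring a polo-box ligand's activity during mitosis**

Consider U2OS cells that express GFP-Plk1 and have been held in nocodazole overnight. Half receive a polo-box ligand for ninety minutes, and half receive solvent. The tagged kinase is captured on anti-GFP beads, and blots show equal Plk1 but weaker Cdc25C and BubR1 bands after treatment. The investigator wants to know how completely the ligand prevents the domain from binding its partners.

These bands arise in two steps: a kinase phosphorylates a docking site, and the polo-box domain binds it. Interrupting either step weakens the signal. Cdk1 primes BubR1 and probably Cdc25C, and Plk1 inhibition is thought to weaken Cdk1 through feedback. Such partners can therefore lose a third to over half of their recovery indirectly, even with nocodazole and okadaic acid present.

Follow the self-primed partner PBIP1/CENP-U instead.

1. Choose a gel and antibody that reveal its slow-migrating phosphorylated form.
2. Divide that band's background-corrected intensity by captured GFP-Plk1. The treated ratio over the solvent ratio is F, and apparent inhibition is 1 − F.
3. Quantify shifted and unshifted PBIP1 in the lysates. Reduce dose or time if the shifted form drops.
4. Repeat with a contact-site mutant shown in vitro to resist the ligand while still binding phosphopeptide. Its F should remain near 1, and a shortfall exposes indirect or off-target loss. This bait can maintain priming, so step 3 remains necessary.

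The evidence is slim and varies between laboratories. Test your system by blotting the mutant's precipitates for BubR1.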